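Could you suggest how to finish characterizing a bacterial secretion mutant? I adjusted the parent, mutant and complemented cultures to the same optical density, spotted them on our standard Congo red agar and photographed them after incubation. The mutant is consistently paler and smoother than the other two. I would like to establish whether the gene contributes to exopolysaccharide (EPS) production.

Measure how well each strain survives on Congo red, and assess EPS with two other dyes, before interpreting those photographs. Secretion mutations can weaken the envelope enough that an ordinary staining dose suppresses growth. The spot then looks pale even with normal EPS. Matching optical densities only equalizes the starting material, and complementation repairs dye resistance along with everything else.

1. Spread a tenfold dilution series on agar with and without Congo red, using three replicates. Dense spots can hide substantial killing.
2. Calculate plating efficiency as the viable count per mL with dye divided by that without. Parent efficiency divided by mutant efficiency gives fold sensitivity.
3. Spot all strains and an EPS-negative control on separate calcofluor white and trypan blue plates. Try 50 and 20 µg/mL respectively, reducing either if growth suffers.

Lower efficiency with normal alternative stains means Congo red sensitivity without a detectable EPS defect. Weak staining with both dyes despite comparable growth supports reduced EPS. A mutant can have both problems.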